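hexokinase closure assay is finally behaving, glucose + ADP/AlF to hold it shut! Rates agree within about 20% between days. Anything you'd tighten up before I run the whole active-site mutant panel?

The main thing I'd check is that the rate really reports closure, because ADP/AlF complex formation can itself be slow, and active-site mutations may weaken the trap. For wild type and a couple of your most disruptive mutants, double glucose, ADP and aluminum fluoride separately. If the rate or amplitude moves, titrate that component to a plateau. Even a plateau could reflect a slow step after the trap binds, which more trap cannot speed up. That may not happen in hexokinase, but include shots without glucose and without aluminum to see what the trap contributes. Since glucose alone promotes closure, also compare slow mutants with wild type by tryptophan fluorescence with just glucose. A defect seen only with ADP/AlF points to the trapping steps.

Agreement within 20% is fine for effects of twofold or more. Run wild type from one batch of frozen aliquots at the start and end of each session, and report mutants relative to it. I'd average five to eight shots per condition on three days, and confirm interesting mutants with a second preparation.

Keep temperature, pH and free magnesium fixed. Make the aluminum fluoride mix in plastic with a consistent aging time, watch for cloudiness, and avoid EDTA, citrate and phosphate, which tie up aluminum. Prepare glucose the day before so its anomers equilibrate, and use one lot of ADP low in ATP to limit turnover.

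Record amplitudes too, since a mutant that closes incompletely may still give a normal rate. For any that barely respond, check folding with a thermal melt and binding with a glucose titration before calling it a closure defect.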